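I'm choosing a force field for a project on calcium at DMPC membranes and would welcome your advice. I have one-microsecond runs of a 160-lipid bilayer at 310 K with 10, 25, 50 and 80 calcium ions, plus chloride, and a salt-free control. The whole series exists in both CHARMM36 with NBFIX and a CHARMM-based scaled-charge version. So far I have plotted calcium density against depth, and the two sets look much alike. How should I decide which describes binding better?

Base the decision on how many ions actually touch lipid oxygens. Water penetrates the headgroup region, so calcium can occupy the same depth whether it is coordinated to a lipid or fully hydrated. NBFIX weakens precisely that coordination, and your plots can miss the change.

1. Select every phosphate and ester carbonyl oxygen. If you later add phosphatidylserine, include its carboxylate oxygens and reassess which model binds more.

2. Calculate the calcium–oxygen radial distribution function for each model. Put the cutoff at its first minimum, around 0.325 nm, and verify that shifting it slightly hardly changes your counts.

3. For each equilibrated frame, count the ions whose shortest periodic distance to those oxygens is below the cutoff. An ion bridging several lipids still counts once.

4. Take the time average and divide by all 160 lipids.

5. Obtain each run's bulk concentration by multiplying the calcium-to-water number ratio farthest from the membrane by 55.5 M. Your two 50-ion boxes will have different bulk concentrations if one membrane removes more calcium from solution.

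6. Plot bound ions per lipid against that concentration, one point per run, and add an experimental isotherm if you have one. Expect scaled charges to fall a little short of experiment and NBFIX to fall far short.

7. Cross-check with the headgroup α and β C–H order parameters, S = ⟨3cos²θ − 1⟩/2, where θ is the bond's angle to the membrane normal. Subtract the salt-free values and compare the changes with NMR at the same bulk concentration. Too weak a response supports real underbinding.

8. Follow individual ions to confirm repeated binding and release. A flat count can also mean that ions are stuck.

Favor the model that better follows the isotherm and the NMR changes, and keep the depth plots as supporting figures.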